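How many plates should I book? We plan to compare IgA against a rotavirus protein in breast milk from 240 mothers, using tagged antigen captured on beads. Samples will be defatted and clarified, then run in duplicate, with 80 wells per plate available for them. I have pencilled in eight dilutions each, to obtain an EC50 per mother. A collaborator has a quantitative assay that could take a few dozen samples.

Fat clogging the reader is the usual fear with milk, but your defatting and clarification address that.

The plate count rests on something else, which is the decision to describe every sample by where it reaches half of its own maximum. That treats all maxima as interchangeable. If they are not, extra wells merely buy a more precise estimate of a number that omits the difference.

Your design needs 48 plates. If milks level off at unequal heights, you could use all 48 and still rank low-plateau mothers too highly, blurring the comparison you want.

With plasma on beads, plateaus can differ by orders of magnitude, and one near-plateau reading can reflect antibody level much better than a fitted EC50. The cause has not been identified, so for milk IgA this is a possibility to test.

Book five plates first, for 24 varied samples at eight fourfold dilutions in duplicate, and send the same samples to your collaborator. Include antigen-free beads throughout and overlay the curves without normalising. If they share a plateau, keep your design. Otherwise, calculate background-subtracted area over a common log-dilution range, and log(antigen-bead signal / empty-bead signal) at one dilution with near-maximal signal and tight duplicates. Let the pilot choose that dilution, as the 1/100 used for plasma may not suit milk.

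Compare both scores with your collaborator's by Spearman correlation. If the single dilution agrees well, and as well as area, the full set needs only six plates. If only area performs well, book the full titrations and report area.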